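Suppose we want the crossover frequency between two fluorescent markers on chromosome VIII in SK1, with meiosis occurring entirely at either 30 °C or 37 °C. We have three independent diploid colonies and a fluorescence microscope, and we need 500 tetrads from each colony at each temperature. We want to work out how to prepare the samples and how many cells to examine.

A cell becomes scorable only by forming an ascus with four spores. Let s = asci / (asci + unsporulated cells), and let q be the four-spored share of asci. We must examine N = 500 / (s × q) cells.

Crucially, s depends on culture method as well as temperature. At 37 °C, expect most SK1 cells to sporulate on agar but very few in shaken acetate. Cooling or pulsing the heat abandons our question, so we raise s by using plates. Isolating temperature's effect then requires plated controls.

Grow each colony overnight in 5 mL YPD at 30 °C, pellet gently for two minutes and resuspend in 450 µL sterile water. Spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. After ten days at temperature, scrape a quarter lawn into 1 mL water. Within three days, estimate s and q from two counts of at least 200 cells, then score intact tetrads whose markers segregate 2:2.

Evidence beyond SK1 is limited, so pilot other backgrounds both ways.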